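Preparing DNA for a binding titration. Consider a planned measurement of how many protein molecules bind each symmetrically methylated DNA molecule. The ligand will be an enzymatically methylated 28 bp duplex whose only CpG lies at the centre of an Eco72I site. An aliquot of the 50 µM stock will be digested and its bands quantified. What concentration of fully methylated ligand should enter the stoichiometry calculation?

The surviving fraction can exaggerate that concentration. After 16 hours at 37 °C with 1.8 units of Eco72I per pmol, short duplexes are completely cleaved if unmethylated, partly cleaved if either strand alone is methylated, and almost wholly intact if both are.

Digest standards of all four kinds with the stock, resolve them on a denaturing gel, and verify complete cleavage of the unmethylated standard. With cut fractions C for the stock and h for the hemimethylated standards, the concentration lies between 50(1 − C/h) and 50(1 − C) µM. Calculate stoichiometry at both limits, and remethylate if the conclusions differ.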